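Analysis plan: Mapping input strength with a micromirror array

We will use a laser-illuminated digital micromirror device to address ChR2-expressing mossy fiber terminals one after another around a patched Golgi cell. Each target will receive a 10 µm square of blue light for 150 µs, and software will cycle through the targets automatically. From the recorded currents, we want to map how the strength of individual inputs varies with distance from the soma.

Every target will receive its own calibrated energy. A single dim setting would leave deep or weakly expressing terminals near threshold, where successes can be delayed, irregular and no bigger than miniature currents, or a little under half their proper size. The map would then partly reflect light sensitivity. Tuning every square to 50% failures would risk that error everywhere.

The software will run an ascending energy series at each square, with 80–100 repeats per level and a detection window of at least 10 ms. We will examine success amplitude, failure rate, latency and jitter separately. The mapped value will be the mean success at the lowest energy where amplitude and failures have plateaued and timing is tight. Targets that never plateau will be marked as unmeasured.

Small squares will keep inputs separate. We will displace each in 2 µm steps at its working energy and require the response to vanish within about one square's width.

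Because undersized threshold responses have not been found consistently across labs, we will check our energy series for them before interpreting the map.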